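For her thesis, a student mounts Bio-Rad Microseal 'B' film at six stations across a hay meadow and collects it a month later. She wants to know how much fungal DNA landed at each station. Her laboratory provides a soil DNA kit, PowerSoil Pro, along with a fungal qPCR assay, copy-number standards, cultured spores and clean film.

**Question 1. Should she wash the spores off before extracting their DNA?**

No, she should bead-beat them on the film. Soaking in ethanol or acetone, discarding the film and extracting the dried wash can eliminate amplification altogether, making a spore-rich meadow appear empty. The reason is unsettled. Beating the film yields roughly what the same spores would give if pipetted into the tube. The adhesive must survive, however. Hers does, whereas carbon tape can shed clumps and give no signal.

**Question 2. How should she process each station?**

She cuts several 3 × 1 cm pieces, because spores can land unevenly. She folds each loosely, with just the edges meeting, to keep the sticky face open to the beads. Each goes into its own bead tube with 800 µL of lysis buffer. She runs three 45-second cycles at 4.5 m/s with 15-second pauses, cools the tubes on ice, then repeats the whole set and cools them again. She finishes the kit protocol, elutes in about 36 µL and runs qPCR.

**Question 3. How does she obtain numbers she can trust?**

Before using her field samples, she dries a tenfold spore dilution series onto clean film overnight. She extracts these pieces beside matching aliquots without film, unused film and reagent blanks.

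From her standards she fits Cq = m × log10(copies) + b, giving efficiency E = 10^(−1/m) − 1. Total copies per extract are 10^((Cq − b)/m) × elution volume / template volume. Film copies divided by no-film copies should be near one, and the lowest load that amplifies consistently is her detection limit.

This check matters because the method rests on little replication and few species. She should neither borrow a detection limit nor take a ratio above one as proof that film improves extraction.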